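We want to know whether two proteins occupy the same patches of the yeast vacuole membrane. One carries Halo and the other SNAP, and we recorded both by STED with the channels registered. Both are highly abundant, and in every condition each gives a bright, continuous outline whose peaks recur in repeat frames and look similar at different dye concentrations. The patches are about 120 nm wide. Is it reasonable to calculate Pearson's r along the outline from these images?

Yes, use your two STED channels. Trouble arises when one protein is so scarce that it appears as chance dots, which pull r towards zero. Such a partner is better recorded as a GFP fusion in confocal mode.

Both of your proteins are abundant and give dense, reproducible outlines in every condition, so that concern does not apply. Confocal imaging would only blur your 120 nm patches. Trace each membrane, sample both intensities along it and calculate Pearson's r. Report the distribution across vacuoles and compare it with circularly shifted profiles.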